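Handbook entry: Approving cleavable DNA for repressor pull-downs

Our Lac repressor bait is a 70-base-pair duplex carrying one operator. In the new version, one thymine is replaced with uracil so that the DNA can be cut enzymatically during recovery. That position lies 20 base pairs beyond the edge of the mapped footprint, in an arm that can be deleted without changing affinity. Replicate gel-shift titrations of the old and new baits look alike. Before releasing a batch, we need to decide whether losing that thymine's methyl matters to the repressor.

An unchanged Kd with uracil can mislead when the thymine lies within the DNA that a protein reads. There, the complex may rearrange and recover the energy of a lost contact, so a negative result calls for comparing cytosine with 5-methylcytosine and footprinting free and bound DNA. This thymine sits well outside the footprint, in DNA the repressor does not need. There is no contact to compensate for, and the ordinary affinity comparison is sufficient.

1. Check the uracil's position on the supplier's sheet. The reasoning above applies only to a substitution in the dispensable arm.

2. Confirm that both baits annealed fully, using the lanes without protein. Leftover labeled single strands distort the apparent fraction bound.

3. Confirm that the titrations used the same protein preparation, buffer and temperature, and had time to equilibrate. Otherwise, a difference in conditions could be mistaken for a difference between baits.

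4. Fit each replicate separately, so that you can estimate the error. With DNA well below the Kd, use fraction bound = [P]/(Kd + [P]), where [P] is the active protein concentration. At higher DNA concentrations, use a fit that accounts for protein depletion.

5. Calculate the cost of the substitution as RT ln[Kd(U)/Kd(T)], with RT equal to 0.59 kcal/mol at 25 °C. Compare it with the replicate error, because even identical samples give slightly different fits.

6. Release the batch if the value is within error of zero. If it is not, check oligonucleotide purity and concentration and repeat the titration, since a preparation fault is the likeliest explanation at this position.

7. Record both affinities and the distance from the footprint, so that the next user can see why the result was accepted. State that the repressor does not need this methyl. No additional duplexes or footprints are required.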